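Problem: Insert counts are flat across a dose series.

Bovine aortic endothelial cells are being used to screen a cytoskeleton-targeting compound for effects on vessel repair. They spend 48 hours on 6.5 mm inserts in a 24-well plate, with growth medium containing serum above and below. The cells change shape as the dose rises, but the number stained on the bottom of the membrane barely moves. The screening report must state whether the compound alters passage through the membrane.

Possible cause: Cells may be getting through and then detaching. Long incubations with serum on top favor this, and a compound that loosens anchorage can send more cells into the well while the stained number stays level. How much endothelial cells shed in your setup has to be measured.

Remedy: Above all, include the lower well in the count. If it has been discarded, limit the report to cells retained on the membrane and rerun as follows.

1. Use identical serum conditions at every dose, with separate wells for days one, two, and three. To probe detachment itself, dose the bottom chamber, bearing in mind that compound can diffuse up.
2. Withdraw the inserts without jolting them and score them normally.
3. Centrifuge the bottom medium and count living cells in the pellet.
4. Apply 70% ethanol to fix the floor, follow with two gentle PBS rinses, and read about eight random 100× fields. Scan the full floor when coverage is thin or patchy.
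5. Divide each field mean by the field area, then multiply by 0.33 cm² for the membrane or 1.9 cm² for the floor. Unscaled counts give the floor only about a sixth of its proper weight.
6. List the membrane total, U, and the floor-plus-pellet total, D. Crossing is approximately U + D, and staining overlooked the fraction D/(U + D).

Interpretation: When D climbs with dose and U is level, more cells are ending up past the membrane. A falling U with a steady sum suggests that only anchorage has changed. When D is trivial at every dose and in controls, the original readout stands.

Follow-up: Proliferation and death can distort the sum, so assess viability and repeat under mitomycin C. A starting range of 0.15 to 0.3 µM has only limited support, so confirm that your dose arrests these cells without killing them. Run a scratch assay before claiming faster movement.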